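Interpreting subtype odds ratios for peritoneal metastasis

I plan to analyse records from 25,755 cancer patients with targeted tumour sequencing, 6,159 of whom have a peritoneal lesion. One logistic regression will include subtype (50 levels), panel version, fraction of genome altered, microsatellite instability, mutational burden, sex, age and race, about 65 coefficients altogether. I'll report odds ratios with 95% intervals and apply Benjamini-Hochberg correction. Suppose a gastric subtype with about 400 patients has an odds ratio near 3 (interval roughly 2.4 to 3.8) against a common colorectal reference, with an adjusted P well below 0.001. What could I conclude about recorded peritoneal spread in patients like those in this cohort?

Let's start with whether 65 coefficients could be fitting noise. We have 6,159 events, or about 95 per coefficient, whereas overfitting becomes troublesome at something nearer ten or fewer. Rare subtypes may have unstable estimates, but our contrast involves 400 gastric patients and a large reference. The log odds ratio is about 1.1 with a standard error near 0.12, so we are roughly nine standard errors from zero. Neither overfitting nor picking from 50 subtypes could plausibly produce that.

Now we ask what else differs between the groups. Panel version, demographics and the genomic measures are adjusted for, but detection need not cancel. Gastric patients more often get staging laparoscopy, and stage at sequencing and follow-up may differ too. If the reference frequency were, for illustration, 20%, tripling the odds would give about 43%. For detection alone to explain that, we would have to miss over half of the colorectal lesions while finding nearly all the gastric ones. Some contribution is likely, and longer colorectal survival could push the other way, but gastric cancer's established tendency to seed the peritoneum makes a wholly artificial gap unlikely. Our question also concerns recorded spread in this kind of cohort.

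So we can conclude that, among similarly sequenced patients, this gastric subtype has about three times the adjusted odds of recorded peritoneal metastasis of the colorectal reference, plausibly 2.4 to 3.8 times. We should present that as a robust association in odds, with the risk ratio being smaller, and without extending it to unselected patients.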